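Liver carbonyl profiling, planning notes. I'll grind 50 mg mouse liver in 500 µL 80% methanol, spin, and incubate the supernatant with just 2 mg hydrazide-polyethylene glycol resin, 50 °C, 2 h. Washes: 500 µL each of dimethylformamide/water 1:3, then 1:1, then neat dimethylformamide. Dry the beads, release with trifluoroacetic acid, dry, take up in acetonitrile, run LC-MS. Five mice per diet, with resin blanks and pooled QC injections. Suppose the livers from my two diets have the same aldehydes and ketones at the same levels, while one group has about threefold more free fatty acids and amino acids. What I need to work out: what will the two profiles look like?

Hydrazide condenses with aldehydes and ketones to form hydrazones. For the extra fatty acids and amino acids to change the profile, they would have to bind the resin, survive the washes or substantially hinder that condensation.

Carboxylic acids need activation to acylate a hydrazide at a useful rate, and two hours at 50 °C in aqueous methanol will not provide it. Amino groups have nothing to react with on the hydrazide. Neither class should therefore use up sites, even with only 2 mg of resin. The carbonyls that do occupy sites, including sugars, are the same in both groups.

Amino acids can form imines with aldehydes, but at roughly millimolar concentrations in this wet solvent those are minor and reversible, and the more stable hydrazone wins. The extra acids are also unlikely to shift the pH much against the extract's own buffering.

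That leaves physical carryover. Polyethylene glycol resin swells well in these washes, with the watery ones removing amino acids and neat dimethylformamide removing fatty acids. If each wash leaves roughly 20 µL behind, three give around ten-thousandfold dilution. Any traces left would have their own masses and be too scarce to suppress ionisation appreciably.

The two profiles should look essentially the same, with the same carbonyl peaks above the resin blanks and between-diet ratios near one, scattered by ordinary mouse-to-mouse and analytical variation.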